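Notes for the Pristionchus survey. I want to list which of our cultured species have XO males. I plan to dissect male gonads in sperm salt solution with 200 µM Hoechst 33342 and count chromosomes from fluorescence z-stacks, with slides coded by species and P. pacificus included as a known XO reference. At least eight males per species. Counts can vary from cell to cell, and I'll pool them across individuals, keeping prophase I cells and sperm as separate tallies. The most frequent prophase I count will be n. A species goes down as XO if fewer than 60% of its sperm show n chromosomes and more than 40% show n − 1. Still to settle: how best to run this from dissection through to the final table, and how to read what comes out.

Follow the X through an XO male. In late prophase I it is a lone body beside n − 1 bivalents, so you count n. It then reaches half the sperm, giving equal classes of n and n − 1.

I wondered whether the 40% cutoff leaves enough room for miscounts. The usual error is merging neighbouring chromosomes, which moves cells both into and out of the n − 1 class. If roughly a fifth of sperm lose one count, you get 40% at n, 50% at n − 1 and 10% at n − 2, which still passes. With 200 sperm, sampling error is about 3.5 percentage points, so the margin is adequate. Conversely, an XY species would need over 40% of sperm undercounted to pass, and errors that heavy should show as a large n − 2 tail in P. pacificus.

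Your plan should work. Dissect young adult males, image promptly without drying, and take stacks through whole nuclei. Count well-separated diakinesis bodies and about 25 resolvable sperm per male. Tabulate n, cell totals and the full sperm distribution beside the reference. Two similar peaks at n and n − 1 support XO, while a single peak does not, even if it lies at n − 1. Recount borderline species before listing them.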